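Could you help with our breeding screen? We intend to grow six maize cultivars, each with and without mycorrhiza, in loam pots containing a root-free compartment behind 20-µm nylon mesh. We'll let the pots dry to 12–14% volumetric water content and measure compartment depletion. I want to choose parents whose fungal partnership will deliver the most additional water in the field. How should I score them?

Calibrate your loam with and without mesh before choosing parents. Even tightly packed mesh impedes flow in drying loam, so a high mycorrhizal-minus-control score might reflect only the recovery of flow that field soil already permits.

Dry replicate fungus-free cores of both kinds at similar evaporation rates, with tensiometers 1.25 cm either side of mid-height. A wider potential difference with mesh signals a barrier. Using the retention curve, translate the lower readings into two compartment baselines at each treatment's pot moisture, checking that controls fit the mesh baseline. If a barrier appears, score cultivars against both, and don't select on the raw difference alone.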